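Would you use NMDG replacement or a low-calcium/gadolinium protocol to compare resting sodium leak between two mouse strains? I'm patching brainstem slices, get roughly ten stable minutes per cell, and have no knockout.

I'd use NMDG replacement. It measures resting sodium current at normal calcium, and it reverses. Low calcium enhances the leak, so you'd partly be comparing calcium sensitivity, while gadolinium is nonselective, washes out poorly and precipitates in bicarbonate or phosphate buffers.

- Replace NaCl with equimolar NMDG titrated with HCl, matching osmolarity, divalents and pH after gassing. Keeping the bicarbonate leaves about 26 mM sodium, which is fine for a comparison.
- Hold at −60 to −70 mV with a caesium internal. Have 0.5 to 1 µM TTX, synaptic blockers and 2 mM CsCl (for Ih) in both solutions, running before break-in.
- Allow roughly three minutes for dialysis and baseline, three for NMDG and four for washout. Check beforehand that your bath exchanges fast enough, and choose superficial cells.
- Use a 3 M KCl agar bridge, so that reference shifts don't masquerade as current.
- Divide the change in holding current by capacitance, interleave strains blind, and treat the mouse as the replicate.

If cells die before washout, demonstrate recovery in a subset. Report the result as TTX-resistant background sodium current, since neither method identifies NALCN on its own. If the strains differ, follow up with low calcium and 10 to 100 µM gadolinium in HEPES solution, one cell per slice, or shRNA knockdown for firmer attribution. If the gadolinium-sensitive response reverses well below 0 mV, an outward current may be masking the leak at rest, so compare strains near −100 mV instead.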